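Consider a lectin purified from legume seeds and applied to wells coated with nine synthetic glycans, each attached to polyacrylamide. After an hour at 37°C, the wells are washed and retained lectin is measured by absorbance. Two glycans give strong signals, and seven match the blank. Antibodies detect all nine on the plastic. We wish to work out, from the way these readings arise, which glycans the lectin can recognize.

First, measure all nine again on both human serum albumin and polyacrylamide. The reason follows from what a signal requires.

The glycan must be present, the lectin must recognize it, its presentation must permit binding, and the complex must survive washing. Failure of any one condition produces the same blank well. Antibody staining settles only the first, so a blank cannot yet be blamed on recognition.

Presentation depends on spacer, core sugars, density and adsorption. Replicates preserve these properties, whereas a second conjugate varies them. Coat each at about 10 µg/ml, titrate the lectin and calculate:

Net signal = conjugate absorbance − matching glycan-free carrier absorbance.

Compare glycans within a carrier. Averaging across carriers would blur a real positive with a failed presentation.

Weak complexes may survive better in the cold, so repeat at 4°C. Both synthetic forms could be unsuitable, so check natural material too, such as phenotyped saliva, whose mixed glycans can corroborate an assignment but cannot prove it.

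Thus one reproducible, specific positive establishes binding, while a negative needs four failed conditions, working controls and no contradiction from natural material. This reasoning does not predict how often carriers disagree, and direct evidence is sparse.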